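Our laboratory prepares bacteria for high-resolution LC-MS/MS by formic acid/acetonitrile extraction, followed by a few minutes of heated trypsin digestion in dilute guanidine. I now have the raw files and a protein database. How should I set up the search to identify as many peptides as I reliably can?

Allow five missed cleavages and masses to about 6,000 Da. Partly cut peptides can dominate these digests, and a search limited to two silently omits many of them. Expect roughly two to three times the identifications, although the evidence is narrow. To check, plot M = z × (m/z − 1.0073) for every fragmented precursor, including unmatched ones. A large fraction beyond 3,000 Da suggests unfinished digestion. Then compare limits of two through five at 1% FDR with other settings unchanged, extend the range if counts still climb, and keep the smallest limit near the plateau.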